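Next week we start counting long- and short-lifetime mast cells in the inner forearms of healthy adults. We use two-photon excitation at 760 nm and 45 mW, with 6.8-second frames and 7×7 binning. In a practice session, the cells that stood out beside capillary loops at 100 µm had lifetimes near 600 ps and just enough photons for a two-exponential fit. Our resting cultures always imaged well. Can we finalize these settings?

Plan on about 20 seconds per field. Your practice cells belong to the short-lifetime group, which in living skin outshines the long-lifetime group by about 2.5 to 2.7 times. Unsensitized cultures rank the other way, so they offer no reassurance.

Stay at 45 mW and accumulate three frames, provided your safety limits allow it. Lower the detection threshold to include faint, granular cells in collagen gaps, and confirm that they reach your photon target. Then repeat a few fields with more exposure and a still lower threshold. If the long-lifetime fraction climbs, you were undercounting.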